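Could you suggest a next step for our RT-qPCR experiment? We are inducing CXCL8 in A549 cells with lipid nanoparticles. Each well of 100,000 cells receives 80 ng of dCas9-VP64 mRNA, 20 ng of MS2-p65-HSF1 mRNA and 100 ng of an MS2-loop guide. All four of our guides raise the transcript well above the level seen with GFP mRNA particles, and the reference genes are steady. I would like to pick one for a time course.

Hold off on picking, because these data do not yet show that any guide works. Excess MS2-p65-HSF1 (MPH) can drive transcription without being targeted, and GFP particles cannot expose that. Your 20 ng looks modest, but it is about 30 times the suggested starting amount.

Aim initially for 0.8 : 0.00625 : 1 by mass of dCas9-VP64, MPH and guide, which means about 0.6 ng of MPH in your wells. Support for that ratio is narrow, so establish your own optimum.

Make separate particles for each RNA. Leave the other two amounts unchanged and try MPH at 100, 20, 5, 2, 0.6, 0.1 and 0 ng. At each level, run one candidate beside a scrambled guide with MS2 loops.

Convert the normalised qPCR values to linear expression relative to untreated cells, then subtract scrambled from targeting. Keep the smallest MPH amount that gives nearly the largest difference while scrambled remains close to baseline.

Finally, package the three together at that ratio, titrate the total dose and check scrambled again. Then rank your four guides by their margin over it.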